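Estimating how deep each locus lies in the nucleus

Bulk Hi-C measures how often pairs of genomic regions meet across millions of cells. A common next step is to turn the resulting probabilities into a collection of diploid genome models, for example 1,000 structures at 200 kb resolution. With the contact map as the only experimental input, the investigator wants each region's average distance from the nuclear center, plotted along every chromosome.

Most people begin by deleting interchromosomal probabilities below about 1% as noise. The resulting models can satisfy their restraints and fold each chromosome plausibly while misplacing it in the nucleus. The deleted pairs are individually rare, but their sheer number supplies much of the positional information. Relaxing the threshold to 0.008 still loses too much.

1. Give interchromosomal contacts their own final threshold of about 0.002. This matters most, even though 1,000 × 0.002 amounts to only two structures per contact.
2. Work downward in stages, repeating contact assignment and coordinate optimization until each stage converges.
3. Compare the final stages across independent runs. Radial profiles that move more with the threshold than between runs have not settled.
4. Test the models against unfitted DamID, TSA-seq or imaging, especially if the map is shallow or noisy.

Support for 0.002 is limited to noise-free simulation of one cell type. To calibrate a different setup, treat one population as the truth, simulate its map, and rebuild it three times at each of several thresholds. Choose one that recovers the known profiles.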